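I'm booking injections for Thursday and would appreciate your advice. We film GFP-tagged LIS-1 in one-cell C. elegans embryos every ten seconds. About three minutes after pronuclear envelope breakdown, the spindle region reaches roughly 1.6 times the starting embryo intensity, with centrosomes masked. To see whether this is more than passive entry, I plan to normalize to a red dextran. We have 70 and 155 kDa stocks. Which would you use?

I would order nonreactive rhodamine-labeled polyethylene glycol (PEG) instead. Dextrans large and small become enriched in that region almost simultaneously, whereas PEG does not. If yours reached 1.5-fold, your 1.6 would shrink to about 1.07.

Pick a PEG that intact pronuclei exclude, inject the gonad, and allow at least three hours. This behavior is not widely confirmed, so run PEG alone and look for a final spindle-to-cytoplasm ratio around one. Replace the dye or polymer if it clearly exceeds that. Then divide normalized LIS-1 by normalized PEG once PEG is steady, and report the uncorrected value too.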